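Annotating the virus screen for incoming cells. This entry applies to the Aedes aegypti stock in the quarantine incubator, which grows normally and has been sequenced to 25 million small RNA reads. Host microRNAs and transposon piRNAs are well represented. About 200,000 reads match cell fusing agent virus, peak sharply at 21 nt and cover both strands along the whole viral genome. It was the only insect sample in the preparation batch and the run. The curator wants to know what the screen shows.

Small RNA screens mislead when a lack of viral reads is taken to mean clean cells. An infected stock may make no viral small RNAs, so an empty result stays undetermined until PCR or RT-PCR is done. These cells make them in abundance, and the profile can be read in the ordinary way.

1. Save plots by position and strand for 18–23 nt and 24–32 nt reads. Separating the sizes keeps siRNAs from being confused with piRNAs.
2. Note the 21-nt peak on both strands. It points to processing of double-stranded viral RNA, which this virus forms as it replicates.
3. Note the full-length coverage. An integrated fragment would tend to give mostly antisense piRNAs from a limited region, so it is a poor explanation here.
4. Report that the screen indicates infection with this virus, and describe the siRNA response in its own field. Later users may need either fact.
5. Handle the stock as infected and keep its media separate. Normal growth is common in persistent infection and does not weaken the finding.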